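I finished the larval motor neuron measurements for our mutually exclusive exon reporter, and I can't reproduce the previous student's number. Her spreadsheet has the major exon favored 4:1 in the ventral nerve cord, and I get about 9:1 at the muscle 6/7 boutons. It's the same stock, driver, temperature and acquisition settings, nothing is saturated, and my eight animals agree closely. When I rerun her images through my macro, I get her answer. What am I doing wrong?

Probably nothing. Your macro reproduces her result, and you measured different places. Both numbers could be right.

There are three likely contributors:

- In larval motor neurons, reporters for mutually exclusive exons can favor the major exon more strongly at terminals than in cell bodies, even though the fluorophores diffuse freely. Your shift is in that direction. The cause is unknown and it may not hold for every gene, so measure it for yours.
- Her cord value pools the cells your driver labels, whereas the muscle 6/7 boutons come from essentially two motor neurons. If those favor the major exon more strongly, their cell bodies should also read above 4:1.
- Background differs between muscle and cord, and small subtraction errors matter when the minor channel is dim. Check both sites in driver-only larvae.

The quickest test is to image the cord and boutons in the same three or four fillets, keeping the CNS attached. If your cords give about 4:1, you have reproduced her result. While there, measure individual cell bodies and a few other junctions, such as muscles 4 and 12. Compare neurons only within the same compartment, and report the two ratios separately by location.

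To explain the gap, identify those two neurons' cell bodies with a sparser driver or backfill, and measure both compartments with the original and a color-swapped reporter. A shift caused by fluorophore transport or turnover follows the color, whereas an exon-linked shift follows the exon. The geometric mean of the two constructs' major:minor ratios also gives a color-corrected value for each compartment. This still describes the reporter, so it won't tell you where the native isoforms reside.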